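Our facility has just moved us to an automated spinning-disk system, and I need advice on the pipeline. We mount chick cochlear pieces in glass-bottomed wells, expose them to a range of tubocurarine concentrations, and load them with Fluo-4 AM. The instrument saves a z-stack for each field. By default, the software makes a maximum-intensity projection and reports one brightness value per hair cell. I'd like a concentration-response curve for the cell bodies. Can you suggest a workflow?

Turn off the projection and work from the saved stacks. A maximum projection picks the brightest voxel along each cell, which will often be a spot in the upper soma. Those spots look like dye caught in organelles, and they remain bright with transduction blocked. Your curve would flatten, perhaps completely. Loading for 15 minutes at room temperature helps, but some spots will remain.

First, confirm that the somata are unsaturated and reslice them along their long axes. Inspect bundle-to-base profiles from drug-free and high-dose wells to find how deep the spots go. Next, have the software mask only the lower half of each cell, stopping just inside the basal pole. If spots enter the mask, lower its upper boundary at every concentration alike. Discard extruding cells and those with splayed bundles, judging by shape.

Finally, divide mean mask intensity by the matched drug-free mean and plot it against concentration. Strong block should leave roughly half the signal or a little less. Report this as relative fluorescence, since it is uncalibrated.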